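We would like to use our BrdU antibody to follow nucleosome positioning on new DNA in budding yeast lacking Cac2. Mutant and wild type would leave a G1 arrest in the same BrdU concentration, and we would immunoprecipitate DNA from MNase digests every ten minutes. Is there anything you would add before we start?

Add a trial release of each strain with and without BrdU. In cac1Δ, which lacks another CAF-1 subunit, EdU that suits wild type may activate the checkpoint and severely disrupt S phase. This is not established for your mutant or analogue, but such stress could mimic poor assembly despite matched doses. Compare DNA content by flow cytometry, plus Rad53 phosphorylation if possible. If BrdU changes neither strain, proceed. If it disturbs either, reduce exposure and retest, or move both to heavy-isotope labelling with CsCl separation.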